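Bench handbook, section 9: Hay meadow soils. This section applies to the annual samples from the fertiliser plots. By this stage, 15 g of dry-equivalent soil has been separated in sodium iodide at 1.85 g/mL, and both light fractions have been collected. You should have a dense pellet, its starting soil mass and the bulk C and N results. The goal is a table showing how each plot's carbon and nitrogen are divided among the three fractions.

1. Confirm that the reagent lot has tested free of C and N, because some will enter the analyser. Arrange halogen trapping with the operator.
2. Draw off the liquid, and **do not rinse the pellet**. Desalting sodium-saturated soil releases organic matter, and three rinses typically discard about a tenth of the soil's carbon.
3. Tip the pellet and any transfer water into a tared dish, so that dissolved carbon is kept. Dry to constant mass at about 50 °C.
4. Weigh the solids, salt included, and grind them all so that subsamples are representative. Use a desiccator, as iodide takes up water.
5. For calcareous samples, acid-fumigate weighed subsamples to remove carbonate C. Work in the hood because iodine can form.
6. Multiply measured C or N by the mass from step 4 and divide by starting dry soil mass. Salt is in both terms, so its effect cancels.
7. Compare summed pools with bulk values to detect losses. Nitrogen recovery with iodide can be poor even without rinsing, so interpret its distribution cautiously.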